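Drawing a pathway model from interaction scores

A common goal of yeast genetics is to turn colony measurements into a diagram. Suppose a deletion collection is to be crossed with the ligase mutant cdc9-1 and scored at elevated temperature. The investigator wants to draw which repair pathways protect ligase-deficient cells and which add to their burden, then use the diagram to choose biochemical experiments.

The two kinds of arrow require different evidence. Begin both with fresh tetrads, incubated for three to five days at 25°C or 30°C, since screen calls can be wrong.

For a deletion that worsens growth, agreement with a second allele is enough. Loss of RAD59, for example, harms both cdc9-1 and a ligase degron strain.

Improved growth demands a protein measurement. The cdc9-1 rad14Δ combination looks rescued but retains ligase at restrictive temperature, even when rebuilt. Deleting RAD2, in the same pathway, gives no rescue. An arrow drawn from growth alone would direct the biochemistry at excision repair on the strength of cells that still have their ligase. How far this extends to other deletions is not established.

For each rescue, take the scored isolates, the single mutant and wild type to mid-log phase at 25°C. Shift them for three hours to 35°C and, separately, to the rescue temperature. Immunoblot with a loading control, and annotate doubles with extra ligase as associated with restored protein. Draw a burden arrow only where depletion persists, a second dedicated pathway deletion rescues, and add-back reverses the effect.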